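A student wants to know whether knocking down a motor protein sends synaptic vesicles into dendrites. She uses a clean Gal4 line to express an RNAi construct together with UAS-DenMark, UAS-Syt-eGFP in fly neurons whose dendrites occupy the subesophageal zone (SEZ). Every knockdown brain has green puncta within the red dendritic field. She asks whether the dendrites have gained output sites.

1. Most people would first count puncta in more brains. Why is that insufficient?

This reporter can stain the SEZ aberrantly with unrelated drivers, however clean. Every additional brain carries it too.

2. What should she add to her no-RNAi comparison?

She should cross the reporter to Gal4-free flies, stain and image identically, and count only puncta on her neurons' branches that clearly exceed this background.

3. What can she claim meanwhile?

Dendritic output remains unproven. Evidence for the artifact is limited, so blank driverless controls would lift this concern.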